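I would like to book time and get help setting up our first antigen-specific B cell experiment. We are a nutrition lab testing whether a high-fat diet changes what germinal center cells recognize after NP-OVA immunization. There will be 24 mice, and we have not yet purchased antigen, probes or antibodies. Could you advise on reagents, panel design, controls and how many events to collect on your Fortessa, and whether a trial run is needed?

Yes, run a pilot, because densely conjugated NP-OVA lets NP binders crowd out OVA binders and could hide a diet effect. Use three mice per conjugate and one adjuvant-only control. Send us your dates, allowing three instrument hours for that and four per twelve-mouse batch, with diets and conjugates balanced across batches.

Buy NP-OVA at about 3 NP per molecule (favoring OVA binders) and 9 (favoring NP), alum, NP-PE and OVA probes in two colors. Give 100 µg intraperitoneally and harvest spleens on day 8. Lots vary, so confirm that both populations are measurable and dominance reverses, then use six mice per diet per conjugate.

Use Fc block, near-infrared viability dye, B220 BV786, CD38 PerCP-Cy5.5, Fas PE-Cy7, GL7 FITC, NP-PE, OVA-Alexa 647 and OVA-BV421 tetramer, confirming filters with us before ordering. Titrate everything, and include single stains, probe FMOs and an OVA-immunized mouse to set the NP gate.

Aim for 5,000 germinal center cells, usually one to two million events, and count splenocytes so you can report absolute numbers alongside each mouse's ratio of NP to OVA binders.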